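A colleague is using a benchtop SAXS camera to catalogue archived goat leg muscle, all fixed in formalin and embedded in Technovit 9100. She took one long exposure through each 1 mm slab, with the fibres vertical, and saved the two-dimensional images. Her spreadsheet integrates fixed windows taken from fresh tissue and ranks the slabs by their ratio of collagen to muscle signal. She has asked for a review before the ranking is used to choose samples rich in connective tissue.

Reusing fresh tissue windows is the natural first move, usually with the thought that sturdy collagen will be the dependable signal. In this resin, however, collagen's meridional peaks can be wiped out, whereas the myofibril (1,0) and (1,1) peaks broaden and move to about 1.4 times their original q. The change is in the specimen, so it affects a single benchtop exposure just as it does a synchrotron map. Her muscle windows would miss their peaks, and a collagen window could collect displaced muscle signal. The ranking should be set aside while she does the following.

First, she should measure unprocessed goat muscle and a matching piece stopped just short of embedding, ideally from the archive's source. These supply reference positions and help show where peaks are lost.

Second, she should divide the reference muscle positions by 0.7, which puts the starting guesses around 0.25 and 0.43 nm⁻¹. Support for that factor is limited to a little bovine tissue, so she should confirm it on one well-exposed slab.

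Third, she should sum the horizontal, equatorial sectors of each image, refine the guesses, and fit two Gaussians over a background with ample freedom in centre and width. A true pair will lie perpendicular to the fibres, with centres in a ratio of about √3. Spacings from d = 2π/q must be catalogued as affected by processing.

Fourth, she should search summed meridional profiles for a series at q = 2πn/D, with D between roughly 64 and 67 nm, remembering that collagen may run obliquely to the muscle. Only a visible series justifies fitting, and she should then use the fifth and sixth orders.

If there is no series, the catalogue should say that collagen peaks were not detected. Such a slab may still be full of connective tissue, so she should choose her samples from stained sections.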